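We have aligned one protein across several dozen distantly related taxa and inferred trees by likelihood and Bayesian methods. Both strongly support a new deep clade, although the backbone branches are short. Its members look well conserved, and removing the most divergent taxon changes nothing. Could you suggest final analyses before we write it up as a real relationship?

That conservation needs attention. When faster lineages attract each other, the slowest can be grouped merely by what they have retained, and both inference methods can support the mistake. Find out whether divergence alone predicts membership.

1. At positions identical in all but one or two taxa, count the substitutions unique to each taxon.
2. Create 100 random sequences with your alignment's length and mean composition. Place each separately by parsimony with 20 random addition orders. Tips and stems that gather many are probably divergent.
3. Take out whatever gathers at least 5% and measure again, for around four rounds. One deletion is insufficient because each fast layer conceals the next. Rely on ranks as taxa become few.
4. Recheck using each remaining lineage's slowest representative.

If your members are consistently the least diverged, or share a functional constraint that predicts the group, say that the clade cannot be distinguished from artifact. If membership cuts across those patterns and survives model and sampling checks, accept it provisionally. Evidence for this procedure is limited, and slow lineages can be relatives, so look for confirmation in other genes or intron positions.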